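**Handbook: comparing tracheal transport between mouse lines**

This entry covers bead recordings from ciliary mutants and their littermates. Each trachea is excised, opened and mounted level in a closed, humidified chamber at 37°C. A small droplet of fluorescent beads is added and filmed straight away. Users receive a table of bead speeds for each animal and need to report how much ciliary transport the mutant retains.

1. Consider what moves the beads. In breathing mice, airflow can preserve roughly 80% of clearance despite immotile cilia, which calls for measuring just after euthanasia. That effect varies between labs, so check it before any live work. These excised tracheas have no respiratory airflow.
2. Average the speeds toward the larynx within each animal, because mice are the independent replicates.
3. Report 100 × mutant mean/littermate mean without correction, because cilia drive this movement. A small reduction can be read as a small transport deficit.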